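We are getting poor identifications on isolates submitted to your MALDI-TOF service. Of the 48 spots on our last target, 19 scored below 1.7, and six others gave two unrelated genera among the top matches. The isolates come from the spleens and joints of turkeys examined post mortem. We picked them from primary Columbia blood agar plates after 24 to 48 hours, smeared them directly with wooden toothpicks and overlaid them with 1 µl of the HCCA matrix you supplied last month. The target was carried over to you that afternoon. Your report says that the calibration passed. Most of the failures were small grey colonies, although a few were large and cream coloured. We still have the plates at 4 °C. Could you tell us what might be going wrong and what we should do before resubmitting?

The likeliest cause of the low scores is poor extraction by direct smearing. Small grey colonies from turkeys are often streptococci, enterococci or Erysipelothrix, which have tough walls and give little material. The large cream ones may be staphylococci or yeasts. The passed calibration makes an instrument fault unlikely.

Before resubmitting, please do the following:

- Subculture single colonies and Gram stain them. Mixed picks from primary plates could explain the unrelated genera if both scored well, whereas below 1.7 those matches mean little.
- Use fresh growth, since refrigerated colonies give poorer spectra. Incubate for 18 to 24 hours at 37 °C in 5% CO2, or 48 hours for slow growers.
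- Make thin duplicate smears without agar. Add 1 µl of 70% formic acid, let it dry, then add 1 µl of matrix.
- Include a known E. coli. If that fails too, suspect the matrix or target cleaning. Dissolved HCCA keeps for only about a week at room temperature, so prepare it fresh.

Spotting a few isolates with and without formic acid will quickly show whether extraction is the problem. For any that still fail, send us pure plates for ethanol and formic acid tube extraction with acetonitrile. Good spectra that remain unmatched suggest a library gap, which is possible with avian organisms, and 16S sequencing is then the next step.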